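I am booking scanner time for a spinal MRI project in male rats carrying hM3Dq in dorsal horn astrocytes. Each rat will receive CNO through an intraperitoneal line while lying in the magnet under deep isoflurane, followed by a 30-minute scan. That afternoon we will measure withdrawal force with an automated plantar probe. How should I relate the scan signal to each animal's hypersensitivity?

You may have no hypersensitivity to correlate. A motionless rat lacks the touch and movement input that appears to make newly activated astrocytes strengthen pain synapses. Those synapses weaken instead, so predict roughly baseline withdrawal forces that afternoon, without assuming analgesia.

Add a cohort given CNO awake and immediately allowed to walk around, and include control-vector rats under both conditions. Compare their control-corrected threshold changes before interpreting any scans as a signature of sensitization. Lighter anesthesia is an untested remedy, so pilot it against that awake cohort before relying on it.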